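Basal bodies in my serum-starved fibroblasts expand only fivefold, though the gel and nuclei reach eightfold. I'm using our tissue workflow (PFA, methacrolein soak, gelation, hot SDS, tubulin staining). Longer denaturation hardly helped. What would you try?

I'd shorten the methacrolein soak first, to 7 to 10 minutes at 0.1% (v/v) and 37 °C, followed promptly by two or three 5-minute PBS washes. A soak timed for tissue probably overfixes cultured cells. Basal bodies are so protein-dense that crosslinking can hold them back while the gel and nuclei expand fully, and the poor response to longer denaturation points to a problem before gelation. Use a timer, since even 20 minutes can restrict expansion, as can too brief a soak.

PFA may contribute too, so run four conditions on sister coverslips with the same eightfold gel:

- Keep PFA and your current soak as your reference.
- Keep PFA and use the short soak. Recovery here implicates anchoring time.
- Fix in methanol at −20 °C for 5 to 7 minutes, then use the short soak. Further recovery implicates PFA.
- Fix in methanol, then replace methacrolein with U-ExM anchoring, using 1.4% formaldehyde and 2% acrylamide in PBS for 3 to 5 hours at 37 °C. The acrylamide limits crosslinking between proteins. You can also put unfixed cells straight into that mixture, which preserves centrioles well but loses most cytoplasmic microtubules.

The best time may shift with your fixative and gel, so if recovery is partial, compare 3, 7, 10 and 20 minutes and choose the one where basal body expansion matches the gel's.

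If all four conditions stay small, suspect the gel recipe, poor monomer penetration or insufficient heat. If your gel uses 4% dimethylacrylamide, try 12% and remeasure its expansion. Give the gelling solution five minutes on ice before warming, then denature for 90 minutes in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, with the buffer itself at 85 °C. Test a spare gel before going to 95 °C, which can cost signal.

Before starting, check how you calculated fivefold. The familiar 250 nm EM diameter is an outer width, whereas tubulin peaks lie roughly 200 nm apart, and closer distally. Mixing those definitions makes eightfold look like about 6.4-fold, which could explain part of your gap.

Measure width and length on about 20 basal bodies per condition, using the cilium to find them. At eightfold, expect a proximal diameter near 1.6 µm peak to peak, with round end-on profiles.

If they still lag, switch to the complete U-ExM protocol. It gives only about 4.2-fold, but is well validated for centrioles. Meanwhile, avoid converting basal body sizes with the gel or nuclear factor.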